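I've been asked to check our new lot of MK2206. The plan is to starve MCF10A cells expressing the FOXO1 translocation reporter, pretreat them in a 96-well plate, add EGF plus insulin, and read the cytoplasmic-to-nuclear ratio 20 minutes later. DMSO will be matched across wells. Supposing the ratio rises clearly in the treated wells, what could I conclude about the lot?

I would be judging a blocker by whether a downstream event disappears. That works only if the target is the sole route to that event at the moment I look. A stimulus that opens a second route, even briefly, can make a complete block look leaky.

My target is Akt and my event is reporter export. The growth factors probably recruit other kinases that also export the reporter early on, though which ones is unconfirmed. So I could overestimate the remaining Akt activity and discard good drug, or push the dose up until it has off-target effects.

A rise at 20 minutes would not, on its own, tell me that the lot is bad. In this cell line, after starvation and EGF plus insulin, the reporter is Akt-specific only from about one hour onward. Even full inhibition leaves an early hump.

I'll replace the single reading with a time course, from 45 minutes before stimulation to six hours after. Beside the new lot I'll run vehicle, unstimulated cells and ipatasertib as a distinct Akt inhibitor. If the lot works, its hump should subside in roughly an hour while vehicle stays elevated. I'll pass it if its median over 90 to 360 minutes, like ipatasertib's, lies near or below that of unstimulated cells.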